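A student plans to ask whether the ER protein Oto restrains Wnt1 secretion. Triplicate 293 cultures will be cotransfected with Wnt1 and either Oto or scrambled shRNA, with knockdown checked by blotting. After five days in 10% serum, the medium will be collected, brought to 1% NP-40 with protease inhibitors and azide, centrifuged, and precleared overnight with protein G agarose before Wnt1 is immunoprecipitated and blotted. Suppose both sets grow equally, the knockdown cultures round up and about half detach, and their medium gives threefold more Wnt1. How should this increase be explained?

Let's follow what goes into the tube. We collect medium from cultures in which half the cells have detached, so those cells come along. We then add 1% NP-40 before centrifuging. That detergent dissolves plasma and ER membranes, releasing the floating cells' Wnt1. The spin removes nuclei and debris, but the Wnt1 stays in the supernatant. Our controls remain attached and largely escape this extraction.

Could that give us threefold? Overexpressed Wnt1 is secreted poorly, and most stays in the ER or bound to cells and matrix. As a rough illustration, if the cells hold ten units for every one in the medium, lysing half adds five, giving a sixfold signal with no change in secretion. Equal growth doesn't protect us, since the difference is how many cells we collect.

We might also worry about serum proteins or protein G beads carrying off Wnt1, but both sets get the same serum and preclear, so those losses should be similar.

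The likeliest explanation is therefore intracellular Wnt1 extracted from detached cells, and we can't conclude that Oto restrains secretion. We should spin the untreated medium gently, at about 300 g for five minutes, clarify the supernatant again, and only then add NP-40. We should also harvest before detachment, blot the floating and attached cells separately, and check the medium for an ER protein such as calnexin and for LDH leakage. An increase that survives in cell-free medium without those markers would support a secretion effect.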